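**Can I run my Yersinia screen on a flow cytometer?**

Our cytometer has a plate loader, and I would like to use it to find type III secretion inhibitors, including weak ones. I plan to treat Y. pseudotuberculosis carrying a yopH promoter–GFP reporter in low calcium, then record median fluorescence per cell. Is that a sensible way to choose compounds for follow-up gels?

**Best answer:** Choosing dim samples for gels will lose some of the inhibitors you want. In low calcium, secretion can fall by 30–50% with no detectable change in yopH promoter activity, and a cytometer still reads that same promoter.

Assay exported protein for the entire library instead. Treat a YopM–β-lactamase strain, induce it for two hours at 37 °C, spin, and mix the supernatant with nitrocefin. Compare absorbance at 490 nm with DMSO controls, and exclude compounds that are toxic or inhibit β-lactamase. Let those results decide what goes on your gels.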